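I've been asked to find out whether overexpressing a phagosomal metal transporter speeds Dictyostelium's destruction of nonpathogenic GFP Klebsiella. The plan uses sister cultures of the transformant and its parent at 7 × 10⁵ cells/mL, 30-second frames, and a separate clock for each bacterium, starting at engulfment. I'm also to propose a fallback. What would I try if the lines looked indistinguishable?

Unequal delays in catching prey needn't trouble me, since each clock starts only once the bacterium is inside.

But I'm trying to shorten an interval that is short to begin with. Near the bottom of any scale, a real reduction occupies so few divisions that it is easily overlooked.

My parent cells should take 3–5 minutes at this density. A null result might therefore reflect their speed, and I could abandon a transporter that actually helps.

My fallback is to give the control a slower start, and I'd rather do that from the outset. Cultures at 2–5 × 10⁶/mL can have a half-life of some 17 minutes, with uptake seemingly intact. I'll run the parent at 0.7, 2, 3.5 and 5 × 10⁶/mL and keep the lowest density giving a 15–20 minute median with normal crawling and feeding. Then I'll harvest both lines there, logging counts to check that any advantage doesn't simply track a denser control.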